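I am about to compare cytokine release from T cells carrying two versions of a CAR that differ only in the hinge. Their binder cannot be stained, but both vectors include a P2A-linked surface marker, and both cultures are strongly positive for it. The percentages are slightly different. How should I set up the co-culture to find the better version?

Blot for the CAR before matching those percentages. A construct can express its marker well while accumulating almost no receptor, which would look like a bad hinge. Probe reducing blots of both cultures and untransduced cells for cytoplasmic CD3ζ, and find the CAR above the endogenous 16 kDa band. Divide its signal by the loading control and then by the marker-positive fraction. If these rough values are comparable, equalize the cultures with untransduced cells. If one CAR is barely detectable, sequence its plasmid and retest it without the marker before judging its hinge.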